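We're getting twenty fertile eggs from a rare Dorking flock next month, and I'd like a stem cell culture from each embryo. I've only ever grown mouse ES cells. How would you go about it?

I'd practise on a few dozen ordinary fertile eggs now, because mouse 2i/LIF won't transfer directly and even good hands lose some embryos. If the aim is preserving the breed, culture primordial germ cells instead, as their germline transmission is much better established. That means taking 1 to 2 µL of blood at about 2.5 days of incubation and growing it for four to five weeks in low-calcium FAcs medium.

For ES cells, use unincubated eggs, held at about 15°C for under a week. Lift each blastoderm with a filter paper ring, rinse in PBS and cut out the clear centre. Pipette it gently into small clumps and plate in one 48-well plate well on inactivated feeders, at 37 to 38°C in 5% CO2.

For lasting lines, I'd use MEFs and the Ying lab's 2025 medium, containing ovotransferrin, IWR-1, Gö6983, SB431542 and chicken LIF, with doses taken from the paper. If several passages will do, 4 ng/mL FGF2 with IWR-1 and XAV-939 can give colonies from most embryos. That medium needs STO feeders, as most blastoderms in it differentiate on primary MEFs. Try both on your practice eggs. Breeds differ, so keep Buffalo rat liver conditioned medium on STO feeders as a fallback. Feed daily, split 1:2 after two or three days, and freeze early in 10% DMSO.

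Open the Dorking eggs in two or three batches so one mishap can't take them all, and save each embryo's trimmings for sexing and genotyping. Expect fewer than twenty lines, and ask the breeder now about a second collection.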